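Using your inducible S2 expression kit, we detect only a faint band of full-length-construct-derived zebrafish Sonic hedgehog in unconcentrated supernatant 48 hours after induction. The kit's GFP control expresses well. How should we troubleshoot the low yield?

A faint band is expected with full-length Sonic hedgehog, because the processed protein carries cholesterol and palmitate and mostly stays on cell membranes. Your GFP result suggests that transfection and induction are working.

First, blot matched proportions of lysate and medium with an antibody against the N-terminal domain, alongside uninduced controls.

- A strong lysate band near 20 kDa means normal membrane retention, the likeliest result. Collect in 5 to 10% serum, or coexpress vertebrate Dispatched and Scube2 to promote release.
- A dominant band near 45 kDa means poor processing. Cleavage needs cholesterol, which S2 cells cannot make, and serum alone may not supply enough. Add a cell culture cholesterol concentrate at 1× before and during induction, and reduce induction. The gain for zebrafish Shh is uncertain, so check cleavage and release by blot.
- Little signal in either fraction suggests poor expression or detection. Sequence the insert, check that it has just one signal peptide, and confirm that the antibody recognises zebrafish Shh.

For detection alone, harvest at 72 to 96 hours and concentrate the medium 10 to 20 times with a 10 kDa filter. Heparin beads are better when serum is present, as concentrated albumin distorts gels. Use low-binding tubes to limit losses.

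If you need plenty of soluble protein, make a stable line expressing only the N-terminal domain, ShhN, which secretes much better but lacks cholesterol and can be less potent. If you need both lipids, purify from the cell pellet with detergent.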